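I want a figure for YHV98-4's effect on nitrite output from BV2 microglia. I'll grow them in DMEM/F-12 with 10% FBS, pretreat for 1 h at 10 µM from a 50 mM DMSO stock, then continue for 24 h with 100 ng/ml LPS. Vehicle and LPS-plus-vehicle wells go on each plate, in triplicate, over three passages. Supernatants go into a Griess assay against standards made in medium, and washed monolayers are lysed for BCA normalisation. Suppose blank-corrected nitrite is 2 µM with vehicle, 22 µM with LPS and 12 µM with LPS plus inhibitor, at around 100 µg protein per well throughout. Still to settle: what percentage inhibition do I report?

If my percentage turned out to mislead despite good controls, where would I look? My first suspect would be toxicity, since fewer living cells make less nitrite. To explain this drop, though, I would need to lose roughly half the producing cells. Dead BV2 cells largely detach and wash away, so protein should fall substantially, yet it stays near 100 µg. Residual serum could pad the BCA reading, but hardly by that much after proper washing. Attached but impaired cells remain possible, although nothing here points to them, and the matched DMSO is only 0.02%.

The other step my controls cannot see is the Griess reaction in the presence of compound, because the standards lack it. Losing 10 µM nitrite to 10 µM inhibitor would require roughly complete, stoichiometric trapping in competition with a large excess of sulfanilamide. I think that is unlikely. Standards made in medium already account for the medium's own effects.

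That leaves the choice of denominator. LPS adds 22 − 2 = 20 µM above baseline, and with inhibitor it adds 12 − 2 = 10 µM. Equal protein leaves the ratio unchanged, assuming equal medium volumes.

I would report 50% inhibition of LPS-induced nitrite accumulation at 10 µM YHV98-4 over 24 hours, calculated as 100 × (22 − 12)/(22 − 2), with no change in cell protein. I would calculate it for each passage and give the mean and spread. The 45% figure describes the fall in total nitrite, including baseline.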